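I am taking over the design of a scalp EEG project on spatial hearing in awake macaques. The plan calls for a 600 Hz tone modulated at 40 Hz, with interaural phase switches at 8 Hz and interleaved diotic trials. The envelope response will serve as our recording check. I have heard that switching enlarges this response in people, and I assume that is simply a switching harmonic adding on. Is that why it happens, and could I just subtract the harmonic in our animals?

I should separate the effect from my account of it. In people, 6.8 Hz switching makes the measured 40.8 Hz auditory steady-state response (ASSR) larger on average than the diotic one, with envelopes unchanged. At 81.6 Hz there is no detectable difference. That applies to a 500 Hz carrier, ±90° switches and the right mastoid in mostly older adults. My macaques might show a smaller gap, a larger one or a reversed one.

The frequency overlap is arithmetic: 6 × 6.8 = 40.8, and for us 5 × 8 = 40. Longer epochs won't undo it. But overlap doesn't establish what produces the increase. An added harmonic is plausible, and a feeble twelfth harmonic would fit the agreement at 81.6 Hz. Yet I would see an increase too if interaural phase differences strengthened the 40 Hz response itself. Subtraction would build my assumption into the data, and would require an amplitude and phase that I can't measure separately in that bin.

So I'll proceed this way.

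1. I'll make 80 Hz the candidate modulation rate and keep 8 Hz switches at envelope minima. This is the main decision, since nothing in our question requires 40 Hz.
2. I'll pilot both rates with interleaved controls and check that each ASSR is well above noise.
3. I'll compare conditions in the ASSR bin and at the adjacent harmonics, which are 32 and 48 Hz for the slower rate and 72 and 88 Hz for the faster.
4. I'll compare noise in nearby bins that aren't multiples of 8 Hz, along with artifact rejection rates. If those match, an ASSR gap in either direction won't justify dropping a session.

If 80 Hz gives clear, matching ASSRs, I'll use it as our check. Otherwise I'll keep 40 Hz, begin with noise and rejection rates as the quality criteria, and take envelope encoding from the diotic trials.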